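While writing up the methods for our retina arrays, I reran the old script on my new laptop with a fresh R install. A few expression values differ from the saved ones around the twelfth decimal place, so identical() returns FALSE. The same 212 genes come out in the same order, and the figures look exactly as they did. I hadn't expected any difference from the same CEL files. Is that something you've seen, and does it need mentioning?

Differences that small are normal after a change of computer, and your analysis has reproduced. Computers carry about 15 to 16 significant digits, and a different processor, compiler or linear algebra library can do the same arithmetic in a slightly different order, changing the final rounding. A real change in the algorithm or probe annotation would generally produce far larger differences.

You get FALSE because identical() demands exact equality. Use all.equal(old, new) instead, which allows a tolerance of about 1.5e-8 and should return TRUE. If you want that check in the script, wrap it as stopifnot(isTRUE(all.equal(old, new))).

It doesn't need mentioning in the paper. Just give the usual details of normalization, statistical model and cutoffs, along with the versions of R, the main packages and the annotation that produced the results you report. If you never recorded the old versions, use the new run as your final analysis and cite those, since it gives the same 212 genes in the same order.

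Save the output of sessionInfo() beside the script and that run's expression matrix, so it is all to hand when you deposit the data or answer reviewers, and carry on with the writing.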